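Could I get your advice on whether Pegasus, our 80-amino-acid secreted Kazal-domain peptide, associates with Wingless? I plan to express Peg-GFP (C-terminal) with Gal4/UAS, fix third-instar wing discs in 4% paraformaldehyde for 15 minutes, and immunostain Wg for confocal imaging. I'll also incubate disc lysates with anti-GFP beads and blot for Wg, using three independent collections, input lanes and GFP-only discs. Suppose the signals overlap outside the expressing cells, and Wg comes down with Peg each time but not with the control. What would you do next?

Let's start with what each step does to these proteins. Paraformaldehyde can lose some soluble peptide and favour material held in vesicles or on surfaces, so overlap outside the expressing cells may partly reflect shared endosomes. That limits what we read from the images, but it cannot create the pull-down, provided our lysates come from unfixed discs.

Next we have the beads, tag and detergent. Wg is lipidated and sticky, but if it stuck to the beads or to GFP strongly enough to explain the band, we would see it in the GFP-only samples with comparable inputs. Cytoplasmic GFP never meets Wg in the secretory pathway, so secreted GFP would be a closer control. Still, the two mix freely after lysis, and we have little reason to expect the tag alone to bind Wg.

Lysis could also leave Wg and Peg on the same membrane fragment or heparan sulfate chain. Intact fragments are an unlikely explanation in a well-cleared detergent lysate. A bridging molecule remains plausible, but that would change whether we call the binding direct, while leaving the association standing.

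So we would take these results as good evidence that Peg-GFP associates with Wg, and next ask what that association does. We would compare extracellular Wg in peg mutants, controls and Peg-overexpressing discs, staining live discs on ice before fixation and measuring the distribution away from the margin. Alongside that, we would score Senseless, Distal-less and margin bristles, and check wg transcription to separate altered spread from altered production. Rescuing the mutant with Peg-GFP would show that the fusion is functional. A reciprocal pull-down near endogenous levels, with secreted GFP alongside, would strengthen the case, and we would need purified proteins only to claim direct binding.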